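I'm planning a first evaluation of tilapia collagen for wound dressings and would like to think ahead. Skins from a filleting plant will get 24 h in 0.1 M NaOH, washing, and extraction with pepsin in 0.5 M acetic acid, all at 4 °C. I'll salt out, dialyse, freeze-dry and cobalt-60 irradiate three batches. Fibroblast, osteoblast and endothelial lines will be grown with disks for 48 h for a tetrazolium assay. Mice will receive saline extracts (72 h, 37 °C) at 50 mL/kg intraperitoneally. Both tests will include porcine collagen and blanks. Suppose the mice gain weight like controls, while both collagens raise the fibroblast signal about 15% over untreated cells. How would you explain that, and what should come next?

The obvious reading is that your collagen causes no gross acute toxicity and supports fibroblasts about as well as porcine collagen. Extra attachment surface or dissolved collagen could explain the small shared rise.

Tetrazolium measures metabolism, so 15% more signal need not mean more cells. Could the disks themselves produce the colour? Collagen reduces the dye poorly, and cell-free disk blanks would reveal any contribution. Neither point suggests hidden toxicity.

Next, measure DNA content or EdU incorporation, endotoxin, and the irradiated disks' stability at 37 °C. Then test irritation, sensitisation and wound healing against porcine collagen. The favourable reading holds as preliminary biocompatibility, with no tilapia-specific advantage yet evident.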